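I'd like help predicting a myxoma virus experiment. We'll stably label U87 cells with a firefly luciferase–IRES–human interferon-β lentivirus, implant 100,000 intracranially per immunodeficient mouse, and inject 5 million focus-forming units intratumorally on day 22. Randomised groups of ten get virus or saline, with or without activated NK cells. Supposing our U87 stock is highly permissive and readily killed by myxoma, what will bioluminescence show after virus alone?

Let's follow one U87 cell from the moment it is labelled. It now makes a transcript encoding both luciferase and human interferon-β, so while it glows, it also secretes interferon. That interferon binds receptors on the cell and its neighbours, activates STAT signalling within minutes, and induces antiviral proteins within hours. Washing before implantation briefly removes the interferon, but secretion continues. The cell then spends 22 days in a packed tumour, bathed in it. The mouse's immunodeficiency makes no difference to this loop, because a human cell is answering its own human cytokine.

Now the virus arrives. It can enter, but it meets defences that are already in place. Myxoma is a rabbit virus that counters human interferon responses poorly, and its growth in human tumour cells depends heavily on those responses being weak or absent. We established permissiveness for the stock, and we have since changed the property it rests on.

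Could the cell escape this protection? Expression after an IRES is lower, but interferon acts at very low concentrations, and U87 cells can respond to it. Five million units may damage cells near the needle, but clearing a tumour requires productive infection and spread. We should also ask whether chronic interferon slows growth. It may well reduce engraftment or select less responsive cells, although we cannot count on that to restore permissiveness.

So we should expect bioluminescence after virus alone to track the saline group, with at most a small, transient dip and no sustained regression. Both groups may grow slowly or take poorly. To test oncolysis, we should relabel with a luciferase vector lacking interferon-β. If the interferon is intentional, we should first compare virus yield and killing in parental and labelled cells, with and without interferon receptor blockade or a JAK inhibitor.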